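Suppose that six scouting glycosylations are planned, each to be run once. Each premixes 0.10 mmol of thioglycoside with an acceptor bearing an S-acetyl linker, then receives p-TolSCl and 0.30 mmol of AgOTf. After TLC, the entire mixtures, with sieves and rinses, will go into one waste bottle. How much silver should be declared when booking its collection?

Silver left behind on solids is the obvious concern, but the solids go into the bottle too.

More interesting is that an activator meets two partners containing the element it seeks. Such a reagent may react at the wrong site and spoil the intended reaction. Here that could well happen: premixing a thioglycoside with a thioester-bearing acceptor can give almost no product, probably because the promoter also attacks the thioester. Anyone wanting the product should activate the donor first and add the acceptor afterwards.

For this to alter our answer, however, the declared amount would have to depend on yield. It does not, since the number of runs is fixed and every silver atom reaches the bottle, whatever compound it ends up in. Calculate from the amounts added, as usual. Six portions of 0.30 mmol make 1.8 mmol, and at 107.9 mg per mmol, the declaration is about 194 mg of silver.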